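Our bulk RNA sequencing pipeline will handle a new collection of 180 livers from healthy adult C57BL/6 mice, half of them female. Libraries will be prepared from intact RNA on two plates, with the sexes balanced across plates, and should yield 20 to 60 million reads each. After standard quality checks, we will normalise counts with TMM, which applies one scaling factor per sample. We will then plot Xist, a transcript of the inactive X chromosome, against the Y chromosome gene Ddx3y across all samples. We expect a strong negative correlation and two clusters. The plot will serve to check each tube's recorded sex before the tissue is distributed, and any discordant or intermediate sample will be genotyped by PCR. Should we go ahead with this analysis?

Xist and Ddx3y suit this job because each is essentially on in one sex and off in the other. Female liver expresses Xist and has no Y chromosome, while male liver expresses Ddx3y and has virtually no Xist. The question is whether anything else that varies among your samples could blur that separation.

Sequencing depth varies threefold, which normalisation will handle. Even a transcript at only ten counts per million would give about 200 reads in your smallest library, against a background near zero in the other sex. Sampling noise on 200 reads is roughly seven percent, far too little to move a sample between clusters.

Mouse liver does have many sex-biased genes, so you might wonder whether TMM could introduce a distortion. It trims the extreme expression ratios and estimates its factor from the remaining genes. Any residual error multiplies both markers in a sample by the same amount, leaving their ratio unchanged. It cannot turn a female pattern into a male one. The negative correlation will mostly reflect the gap between the sexes, which is exactly what you want for checking labels.

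Plate effects could shift counts somewhat, but both sexes appear on both plates, so plate cannot masquerade as sex. A little read leakage between libraries, or misassignment from the related X gene Ddx3x, would add only a low background beside the true signal.

Finally, an occasional tube could contain mixed tissue, or come from an animal with an unusual sex chromosome complement. A substantial mixture or an XXY male would show both markers, while an XO female would show neither. These would fall outside the expected clusters, and you already intend to follow up ambiguous samples by PCR.

Yes, go ahead as planned. I am very confident that you will see two well-separated clusters, and that tubes labelled with the wrong sex will stand out.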